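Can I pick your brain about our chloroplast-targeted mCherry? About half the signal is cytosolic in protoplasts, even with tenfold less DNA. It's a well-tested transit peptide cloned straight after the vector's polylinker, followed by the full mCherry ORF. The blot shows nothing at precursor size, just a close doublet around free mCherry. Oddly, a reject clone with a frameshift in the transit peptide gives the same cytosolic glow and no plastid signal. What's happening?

Your cytosolic mCherry is almost certainly being translated from its own ATG. The reject clone is the giveaway, because a frameshift in the transit peptide abolishes the targeted protein but leaves that downstream start working. The doublet fits too, with one band being free mCherry and the other imported, processed protein carrying a few leftover residues.

Ribosomes could be missing the intended start for three reasons, likeliest first:

- The transit peptide's ATG has a weak context, allowing leaky scanning. Give it an A-rich upstream context, with A at minus 3 and ideally G at plus 4.
- The polylinker contains an out-of-frame ATG that diverts ribosomes past it. Check particularly for NcoI and SphI sites, and remove any spare polylinker.
- Some transcripts start or splice beyond the first ATG. This only merits 5' RACE if the other fixes fail.

I'd delete mCherry's ATG, trim the polylinker and improve the first start in one rebuild. Standard mCherry also has a methionine at position 10 that can initiate a fluorescent product, so change that to leucine at the same time.

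Compare old and new constructs in protoplasts, using chlorophyll fluorescence to mark plastids. The cytosolic glow and one band should disappear. If they persist, move the fusion into a vector with a proven plant leader.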